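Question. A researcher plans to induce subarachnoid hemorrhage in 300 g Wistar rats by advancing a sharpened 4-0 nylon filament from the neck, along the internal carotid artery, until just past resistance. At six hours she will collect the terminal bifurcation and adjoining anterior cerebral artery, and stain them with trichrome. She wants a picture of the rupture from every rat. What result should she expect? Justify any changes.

Model answer. The position of the injury is being inferred from feel. When a fairly rigid object is fed through a winding passage, resistance can mean that it has met the wall at a curve, and pushing on may puncture that curve before the target is reached.

The rat's carotid also curves on its way to the brain. If the filament leaves early, she will see intact bifurcations in rats that bled, and may wrongly decide that the tears have sealed. How often this happens cannot be deduced without looking.

The grounds for suspicion come from C57Bl/6 mice, where limited evidence places most punctures in the proximal intracranial carotid, probably because it bends sharply on entering the skull. The site differs among individuals, and probably with strain or filament size.

She should therefore perforate freshly euthanized Wistar rats with her own filament, leave it in place, and expose the skull base to trace it to its exit. Unless that mapping justifies a smaller sample, she should collect from the inner opening of the carotid canal to beyond the bifurcation, including both branches, and section from the proximal end.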